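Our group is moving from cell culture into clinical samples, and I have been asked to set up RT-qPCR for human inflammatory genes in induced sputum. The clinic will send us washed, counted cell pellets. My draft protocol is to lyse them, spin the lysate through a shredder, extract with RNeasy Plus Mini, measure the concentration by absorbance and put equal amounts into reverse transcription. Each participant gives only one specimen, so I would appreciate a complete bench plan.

The usual approach, as in your draft, handles sputum like cultured cells, and its flaw is that it homogenises the human cells while doing little to the bacteria among them. Substantial bacterial DNA can reach the eluate despite the gDNA eliminator, probably because it is still inside intact cells when it meets that column. It raises the absorbance reading, so your supposedly equal inputs contain less RNA than intended. It may also compete for reagents in random-primed reverse transcription.

Adding DNase helps little. An hour is too short, a full day degrades RNA, and repeated rounds can cost a third to a half of the total nucleic acid, DNA included, while pushing Ct values up.

Break the bacteria first. Portion the cells at about one million per tube, and validate any larger load separately. Add 350–600 µL of Buffer RLT Plus, remembering that some will stay on the beads. **Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads.** Centrifuge for 1 minute at 12,000 × g, load the supernatant on the gDNA eliminator, and finish the purification from its flow-through with no DNase. You need both the beads to release the DNA and this column to remove it. For degraded specimens, consider the kit's total RNA variant, which keeps fragments below 200 nucleotides.

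The evidence is modest and limited to stable COPD, so try a few divided pellets with and without beads, particularly if any are heavily infected. First confirm that your polymerase gives no band with universal bacterial primers and no template. Then use those primers on RNA that has not been reverse transcribed. A human-gene control cannot reveal this contamination.

Finally, assess degradation with roughly 75 and 400 bp amplicons from one human housekeeping transcript, because residual bacterial RNA confounds integrity numbers. At comparable efficiencies, ΔCt = Ct(long) − Ct(short) grows as the RNA degrades.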